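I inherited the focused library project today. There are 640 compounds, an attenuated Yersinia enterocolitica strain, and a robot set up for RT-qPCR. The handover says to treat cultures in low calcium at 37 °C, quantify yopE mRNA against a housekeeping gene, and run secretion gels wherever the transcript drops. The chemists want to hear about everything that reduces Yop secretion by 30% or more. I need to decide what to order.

The precision of qPCR is tempting, but will the transcript move at all? It falls through feedback from blocked secretion, which apparently takes around 70% inhibition. A compound giving 40% could leave the mRNA normal, just as it could a promoter reporter. Accepting smaller Ct shifts would not rescue it.

So I need a secretion value for all 640, which means ordering nitrocefin and obtaining a YopM–β-lactamase fusion. After two hours with compound at 37 °C in low calcium, I'll spin the plates, combine 10 µl each of supernatant and 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. With density accounted for and a secretion-null control, inhibition is 1 − (treated − null)/(vehicle − null).

I'll keep repeatable decreases beyond noise, eliminate toxic compounds and β-lactamase inhibitors, and confirm on gels. The robot can then classify hits by expression, but a flat transcript won't disqualify any.

That 70% figure has little evidence behind it. Before starting, I'll plot both readouts against gels for titrated known inhibitors, including a partial one.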